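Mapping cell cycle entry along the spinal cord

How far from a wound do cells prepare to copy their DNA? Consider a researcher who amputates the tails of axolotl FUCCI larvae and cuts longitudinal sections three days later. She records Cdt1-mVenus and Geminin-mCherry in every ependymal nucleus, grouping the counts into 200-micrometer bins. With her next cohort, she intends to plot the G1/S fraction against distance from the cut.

Give EdU until fixation for somewhat longer than G2 plus M, roughly 9 hours here. In each bin, count unlabeled, nonmitotic double-positive nuclei as G1/S and labeled ones as G2/M.

Color cannot distinguish them, because this reporter turns double-positive both at G1/S and from G2/M through mitosis. A long pulse reaches back into the later group's S phase, while the earlier group has incorporated nothing. A short pulse misses both.

Experience across laboratories is mixed, so confirm that your mitoses carry EdU and that your mVenus-only nuclei essentially do not.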